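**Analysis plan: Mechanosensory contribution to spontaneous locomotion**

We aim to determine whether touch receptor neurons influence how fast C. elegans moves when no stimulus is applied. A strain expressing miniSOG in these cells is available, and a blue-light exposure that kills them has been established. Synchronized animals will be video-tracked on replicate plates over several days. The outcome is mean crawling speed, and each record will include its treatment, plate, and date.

The natural first analysis would compare illuminated carriers with their dark siblings. However, miniSOG expression alone can impair crawling, so those groups could agree because both are affected. Greater replication would leave that bias intact. The defect is poorly characterized and laboratories' findings conflict, so we will test for it in our strain.

**Conditions.** We will record hermaphrodites on food, because males and off-food assays can conceal touch-related lethargy. Plates will be shielded from vibration, stray light, and temperature changes, rested for 30 minutes, and recorded for 15.

**Groups.** Each day will include dark carriers (A), illuminated carriers (B), dark background-matched noncarriers (C), and illuminated noncarriers (D). A mec-4 loss-of-function mutant will test the assay's sensitivity.

**Estimates.** We will report three speed differences, with confidence intervals accounting for plate and day:

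- The transgene effect is A − C.
- The light effect is D − C.
- The added ablation effect is (B − A) − (D − C).

**Decision rules.** A − C will be examined first and will govern interpretation. Touch responsiveness will not replace it, because nearly normal responses can accompany defective crawling.

If dark carriers are slow, we will not take a null ablation effect to mean that the neurons are dispensable. Nor will we attribute the slowness to those neurons, since insertion or background effects are possible. We will repeat the work with independent or lower-expression lines.

If dark carriers match noncarriers and light alone has no effect, we will accept the sibling comparison. A null will count as informative when both carrier groups match noncarriers and the mutant is slow. Wide intervals will be reported as inconclusive.

**Confirmation.** We will reversibly silence the neurons using ACR1 with retinal, comparing activating green light (about 520 nm) with red (630 nm). Controls will lack retinal or expression, and this strain will undergo the same baseline comparison.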